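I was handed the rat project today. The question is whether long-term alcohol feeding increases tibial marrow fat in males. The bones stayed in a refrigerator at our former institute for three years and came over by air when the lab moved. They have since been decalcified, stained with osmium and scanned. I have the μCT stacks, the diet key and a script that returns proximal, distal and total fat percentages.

The script assumes the marrow is still there. In mice, tibiae stored for years and flown can burst proximally and empty enough to hide a real effect. The evidence is slim, and I don't know whether thicker rat cortices behave alike, so I need to look.

Could good distal staining reassure me? No, because distal fat survives a proximal leak. Percentages won't rescue me either, since the drained space still counts as marrow volume.

I'll leave the diet key closed and page through every bone before contouring, with the contrast set for cortex. I'll call a rupture only where I see a torn wall with lost or escaping marrow.

Then I'll unblind, count ruptures per diet, and compare torn with whole bones within each diet. Lower proximal and total fat alongside similar distal fat would fit leakage.

My main proximal and total results will come from whole bones. Undamaged distal regions can stay if their values agree. If a diet group has no whole bones, I can give only lower bounds for proximal and total fat, and a null result will settle nothing.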